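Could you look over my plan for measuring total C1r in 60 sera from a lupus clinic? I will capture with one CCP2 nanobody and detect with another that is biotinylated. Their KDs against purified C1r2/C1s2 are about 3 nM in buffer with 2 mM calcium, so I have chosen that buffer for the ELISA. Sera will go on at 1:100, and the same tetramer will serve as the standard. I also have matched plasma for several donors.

Your affinities come from a preparation lacking C1q, whereas serum C1r normally travels inside complete C1. That assembly probably buries the nanobody sites, and your calcium would preserve it. You could obtain an excellent standard curve beside nearly blank patient wells. Do not count on 1:100 dilution to separate the components, even if a calculation says it should.

1. Replace the buffer with PBS containing 5 mM EDTA, 0.5% BSA and 0.05% Tween-20, with no calcium added. This is the essential change.
2. Make the 1:100 sera, subsequent dilutions and standards in it. Multiply tetramer mass by 0.52 to express it as C1r.
3. Incubate on the capture plate at 37 °C for two hours, wash and detect.
4. Before running the cohort, compare serum and purified C1r with and without EDTA. Only serum should gain signal.
5. Look for agreement across dilutions and with matched plasma, provided it is EDTA plasma. Purified C1s and C1r-depleted serum should read near blank.

These checks matter because the sparse evidence supports detection, while accurate quantification remains unproven.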